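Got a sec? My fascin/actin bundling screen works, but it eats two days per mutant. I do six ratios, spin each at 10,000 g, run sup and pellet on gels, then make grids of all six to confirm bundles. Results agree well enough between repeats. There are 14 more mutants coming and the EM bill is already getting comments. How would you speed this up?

I'd drop the routine grids and screen at two ratios. Your low-speed spin already measures bundling, and your EM so far has validated it.

1. Choose the ratios from your existing curves, one near half-maximal wild-type bundling and one just at saturation, to catch both mild and severe defects.

2. Run seven mutants per batch from one actin preparation, with wild type at both ratios and actin alone. Keep your current incubation and spin, and preclear the fascin so aggregates don't mislead you.

3. Load only supernatants, alongside an unspun input, and quantify the loss of actin. That is about two gels per batch. Freeze the pellets in case a result looks odd.

4. Repeat on another day, then do all six ratios only for mutants that differ from wild type or are borderline.

5. Reserve EM for wild type and the few mutants you will make claims about, at one ratio in a single session. Stained grids keep, so you can prepare them now and decide later.

That should get all 14 screened in duplicate in about a week. For a cheap visual check, fluorescent phalloidin shows bundles within minutes, although spacing and order still need EM. For mutants that fail to bundle, a 100,000 g cosedimentation will tell you whether they still bind actin.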